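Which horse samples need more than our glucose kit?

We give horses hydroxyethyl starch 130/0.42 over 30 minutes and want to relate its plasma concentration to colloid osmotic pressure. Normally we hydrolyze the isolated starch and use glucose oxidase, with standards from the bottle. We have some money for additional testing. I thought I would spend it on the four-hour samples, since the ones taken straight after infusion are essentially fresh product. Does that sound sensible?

Measure every hydrolysate, especially the earliest, with o-toluidine against identically processed bottle standards, and report those concentrations. This reagent also detects the hydroxyethylated glucose that your kit misses. Circulating starch becomes more highly substituted, mostly before a half-hour infusion finishes, so you cannot treat your first sample as fresh product. Anticipate readings roughly 15–30% above the kit's from then through four hours. That estimate comes from pigs, and horses may differ. Check by running both assays on your samples and on ice-cold, freshly spiked blank plasma, where they should agree.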